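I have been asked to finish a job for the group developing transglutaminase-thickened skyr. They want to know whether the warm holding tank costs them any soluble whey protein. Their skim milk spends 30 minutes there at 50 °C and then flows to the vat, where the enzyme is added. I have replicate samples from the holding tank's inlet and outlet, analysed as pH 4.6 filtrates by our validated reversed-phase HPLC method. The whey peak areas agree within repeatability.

A hurried report might label these results unreliable just because the project involves transglutaminase, and that would discard a sound measurement. The difficulty arises once the enzyme has acted on the sample. Cross-linked products then probably elute with the whey proteins, keeping their peaks high even as monomers are consumed. For milk from the vat, I would want a non-reducing SDS gel before claiming preservation.

Both of my sampling points, however, lie upstream of the enzyme addition. These bottles contain ordinary warmed milk, which our validation covers, so I can read the areas in the normal way.

I will convert the α-lactalbumin and β-lactoglobulin areas to concentrations using their standards, correct for dilution, and calculate 100 × outlet/inlet for each. The replicates will supply the uncertainty. Agreement is also physically reasonable, since 50 °C is below the range where these proteins denature appreciably in milk.

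My report will say that the holding tank causes no detectable loss of soluble whey protein at the method's precision. I see no reason to order further analyses.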